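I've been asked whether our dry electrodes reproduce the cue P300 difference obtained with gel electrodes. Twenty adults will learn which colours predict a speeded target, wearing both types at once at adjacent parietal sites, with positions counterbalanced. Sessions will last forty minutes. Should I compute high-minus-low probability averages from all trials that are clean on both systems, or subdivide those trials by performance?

This signal may depend on people doing something with what they've learned, and any added requirement lets real positives slip through. A phage can multiply in a bacterium yet be scored negative because it can't spread through agar to make a plaque.

The P300 enhancement probably needs preparation on that trial, so my volunteers could know the colours and show little. Reports conflict, and if I were measuring knowledge I'd check whether the effect vanished at matched response times and reappeared between fast and slow trials of one cue.

But both electrode types see the same brain on the same trials. Every lapse in preparation reaches both, so it can't make one disagree with the other. I'll take the ordinary subtraction over all shared clean trials, and compare the systems' amplitudes and noise within each person.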